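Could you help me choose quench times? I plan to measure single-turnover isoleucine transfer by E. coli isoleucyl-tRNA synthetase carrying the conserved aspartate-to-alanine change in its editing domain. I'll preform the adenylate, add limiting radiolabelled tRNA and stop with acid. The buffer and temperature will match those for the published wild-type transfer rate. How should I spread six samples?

You have disabled one function and want to time another, so I first asked whether the second survives intact. Engineered changes can reach beyond their targets. Cutting a long secretion signal off a fungal protein, for instance, can also erase its recognition by a plant immune receptor, possibly because needed residues go with it.

For that kind of problem to spoil your timing, the substitution would have to slow the step you observe. It does so in the Streptomyces griseus enzyme. But yours comes from E. coli, where this mutant slows only under multiple turnover, and you are watching a single transfer.

Use the wild-type rate, then. Calculate the half-life as 0.693/k, put five samples at 0.25, 0.5, 1, 2 and 4 half-lives, and take the sixth at ten or more. Fit a single exponential as usual.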